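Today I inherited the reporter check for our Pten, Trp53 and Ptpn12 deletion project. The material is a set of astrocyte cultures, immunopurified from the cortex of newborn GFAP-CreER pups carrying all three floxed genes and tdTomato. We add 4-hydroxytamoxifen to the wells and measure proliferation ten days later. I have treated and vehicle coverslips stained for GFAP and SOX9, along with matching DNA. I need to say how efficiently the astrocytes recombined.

A GFAP-CreER driver can recombine in rare skin endothelial cells that a glial stain will never identify. In a mouse given tamoxifen, that matters a great deal with these three genes. Their combined loss can cause angiosarcoma in almost every animal, even though Pten/Trp53 loss gives no vascular lesions. If I were preparing an aging cohort, I would stain skin for CD31 and go through the vessels looking for reporter.

Our induction happens in a dish of purified cortical astrocytes, however. No skin is exposed to the drug, and no induced animal will grow older, so a vessel survey has nothing to add to this experiment.

The coverslips I already have will do. I'll choose fields without looking at tdTomato, identify astrocytes by GFAP and SOX9, and divide the number that are red by the total for each independent preparation. Vehicle wells will give me the background recombination. Since a reporter can switch on without every target being deleted, I'll also run PCR for each recombined allele. Then the proliferation assay can proceed.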